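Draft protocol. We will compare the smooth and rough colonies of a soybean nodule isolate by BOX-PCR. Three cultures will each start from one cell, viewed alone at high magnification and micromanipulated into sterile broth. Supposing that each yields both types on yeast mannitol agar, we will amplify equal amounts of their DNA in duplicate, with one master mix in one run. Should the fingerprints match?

Comments. BOX-PCR is known for varying between runs, but these samples share a run and reagents.

Two forms from one source also raise the question of whether that source was really a group. One visible object can conceal many units, as when a fluorescent protein gathers into one large spot and spot counts miss changes in its amount. Among nodule bacteria, two organisms can found one colony, probably as a clump, and masquerade as a variable strain.

That requires at least two founding cells. Each culture here has one, so its smooth and rough descendants are clonal. Expect matching or nearly matching fingerprints, and proceed as drafted.

1. Plate each culture and pick both types.
2. Extract DNA and amplify the duplicates together.
3. Compare the types from each culture on one gel, and report matching pairs as variants of one strain.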